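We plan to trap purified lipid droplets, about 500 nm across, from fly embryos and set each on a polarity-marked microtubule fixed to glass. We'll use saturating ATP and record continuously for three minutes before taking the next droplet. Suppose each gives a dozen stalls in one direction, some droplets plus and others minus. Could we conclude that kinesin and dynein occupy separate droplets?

Each dozen would come from a single starting arrangement. Whatever repeats have in common goes untested, so their agreement can make a classification look too secure. In tests for gene flow between species, several small species sets can agree on a verdict that vanishes when more species are included.

Your restricted view is the droplet's underside. Lipid-coated beads of this size often pull just one way despite carrying both motors, probably because they can't turn freely once engaged. If droplets behave likewise, you would mistake one mixed population for two.

Those recordings would establish only which motors engaged in that orientation. To learn what a droplet carries, raise it clear, turn off the trap briefly so it tumbles, recapture it and retest on the same microtubule. Repeat, treating placements as your trials. Separate populations should give no reversals. If every droplet carries both and placements are independent, a fraction 2p(1−p) should reverse on one retest, where p is the plus-ward share of first placements. With an even split, that is half.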